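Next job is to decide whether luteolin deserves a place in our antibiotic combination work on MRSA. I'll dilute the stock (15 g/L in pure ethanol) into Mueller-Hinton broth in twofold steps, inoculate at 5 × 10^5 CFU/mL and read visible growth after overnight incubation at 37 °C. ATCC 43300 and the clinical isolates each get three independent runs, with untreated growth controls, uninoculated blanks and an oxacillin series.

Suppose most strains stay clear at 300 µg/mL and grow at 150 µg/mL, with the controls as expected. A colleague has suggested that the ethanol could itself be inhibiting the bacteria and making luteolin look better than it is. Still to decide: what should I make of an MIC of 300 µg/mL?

Let's imagine that 300 µg/mL turns out to be wrong and work backwards. Our growth controls, blanks and oxacillin series never test the solvent, so your colleague has found a real blind spot. How much ethanol are we adding, though? Going from 15,000 to 300 µg/mL is a fiftyfold dilution, giving 2% ethanol in the clear well and 1% in the well that grows.

S. aureus tolerates ethanol fairly well, and preventing overnight growth takes roughly 7 to 10% or more. At 2% we might slow it somewhat, but we would still expect obvious turbidity. Ethanol could help luteolin tip a borderline well, perhaps shifting the endpoint by one dilution, but we would need several times more for it to explain the clear wells alone.

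Could we instead be underrating luteolin because it comes out of solution? It is poorly soluble in water, so we should check that the stock is fully dissolved and treat the broth concentration as nominal. Heavy precipitation would show as haze or sediment, however, and our endpoint wells are clear.

So we can read this as real but weak activity, with an MIC of 300 µg/mL, about 1 mM, for most strains. Ethanol is unlikely to be the explanation, and a 2% ethanol well in each run will document that cheaply. Luteolin is unpromising alone, but its MIC doesn't tell us whether it helps an antibiotic. It merits a small checkerboard with oxacillin at 150 µg/mL luteolin and below, with ethanol matched, before we commit further.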